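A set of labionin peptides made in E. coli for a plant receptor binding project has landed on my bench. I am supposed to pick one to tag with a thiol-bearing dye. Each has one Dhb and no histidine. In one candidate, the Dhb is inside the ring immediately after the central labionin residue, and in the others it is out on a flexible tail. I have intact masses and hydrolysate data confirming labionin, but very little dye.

Accessibility would point me to the tails, yet an unconstrained Dhb is so weakly electrophilic that it may do nothing all afternoon. The crowded candidate is my better bet. Labionin formation can activate the Dhb beside its quaternary carbon, apparently by pushing it toward the tetrahedral shape it adopts on addition. Assuming shielding could leave my conversion estimate more than ten times too low.

The mechanism is tentative and the precedent is a single scaffold, so I will measure every position with a cheap thiol first. Each tube gets 10 µM peptide, 10 mM β-mercaptoethanol and 20 mM Tris at pH 8.0, held at 37 °C. Stronger conditions could blur the ranking. From spectra at one and five hours, I will take f as the +78.01 Da signal over adduct plus parent, assuming comparable ionization, and see whether −ln(1 − f)/t agrees at both times.

If the in-ring candidate becomes mostly a single adduct, I have no reason to reject it as incompletely cyclized. I will take it forward and check the dye's rate separately.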